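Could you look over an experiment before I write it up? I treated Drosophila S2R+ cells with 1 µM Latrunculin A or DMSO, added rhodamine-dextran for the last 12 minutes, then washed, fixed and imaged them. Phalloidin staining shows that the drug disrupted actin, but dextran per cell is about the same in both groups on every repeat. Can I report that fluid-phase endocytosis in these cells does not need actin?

Not yet. These cells can expel about 40% of internalized dextran within five minutes, and Latrunculin A slows exit as well as entry. Over 12 minutes, the extra retention can hide an entry defect of more than half.

Repeat with a 1-minute pulse of 1–2 mg/mL dextran, timing each dish individually. Separately, load untreated cells for two hours, wash, and chase without dextran in drug or DMSO, sampling densely over the first five minutes. Lower 1-minute uptake together with slower loss means that both directions are inhibited.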